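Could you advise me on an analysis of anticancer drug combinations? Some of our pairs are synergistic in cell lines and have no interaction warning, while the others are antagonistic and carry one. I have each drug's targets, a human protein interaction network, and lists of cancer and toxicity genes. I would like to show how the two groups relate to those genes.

Don't read network closeness as risk. By shortest-path separation, synergistic pairs without warnings tend to lie nearer both cancer and toxicity genes.

Instead, spread starting probability p₀ evenly over each pair's pooled targets, and iterate p ← 0.5Wp + 0.5p₀ to convergence, where W is the normalized adjacency matrix. Rank the non-target genes, keep those above the curve's elbow, and run positive-tailed preranked enrichment against each list. Within each cancer, expect higher disease enrichment for synergistic pairs, and higher general toxicity and liver injury enrichment for flagged pairs. Cardiotoxicity and neurotoxicity can stay reversed.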